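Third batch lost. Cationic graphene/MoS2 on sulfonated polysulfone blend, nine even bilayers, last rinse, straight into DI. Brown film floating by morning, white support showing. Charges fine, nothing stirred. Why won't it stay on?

My best bet is that the film lifts because it goes into DI without ever being dried. Charge attraction alone may not hold a fresh, hydrated coating on this support, so even a well-assembled stack can float off. In order, I would address these causes:

1. The stack is still loose. After the last rinse, dry it flat at 60 °C for 10 minutes, and only then put it in water. This probably works by bringing film and support into closer contact. Don't dry it completely, since that collapses the support's pores. Expect to lose roughly a fifth of the permeance, mostly in the support, as the graphene limits MoS2 restacking. Check against bare support dried the same way.
2. The first layer is poorly anchored, which fits the clean white support. Wash out preservatives, then prime with 1 to 2 g/L PEI or PDDA for 30 minutes and start with MoS2. Flexible chains may grip better than stiff sheets, though undried PDDA films can lift too.
3. The support swells and shears the film off. Presoak it overnight in DI, avoid a big pH or salt change at the last rinse, and reduce the sulfonated fraction if it visibly expands or curls.

Before risking a fourth batch, cut one coated coupon into three. Put one piece straight into DI, one into 10 mM NaCl, and one into DI after drying. If either treatment survives overnight, adopt it, and confirm with PEG rejection before and after storage. If all three lift, work on the primer and support.

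The fallback is a polydopamine undercoat, at some cost in flux. Cut samples before soaking, and keep any awaiting drying damp in a sealed box.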